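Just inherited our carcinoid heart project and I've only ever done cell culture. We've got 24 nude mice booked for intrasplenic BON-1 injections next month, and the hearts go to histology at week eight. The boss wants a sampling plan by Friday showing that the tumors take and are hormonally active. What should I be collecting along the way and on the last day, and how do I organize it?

Use serial urinary 5-HIAA and serotonin, plus terminal blood serotonin, to show hormonal activity, and liver histology to show take. Include shams, perhaps eight of the 24.

Weigh twice weekly. At baseline and fortnightly, collect acidified, light-protected 24-hour urine for 5-HIAA, serotonin and creatinine, plus a small bleed for human chromogranin A. Store aliquots at −80°C. In mice, 5-HIAA can stay near normal despite a secreting tumor. This varies between models, so check which urine marker separates your groups.

On the last day, draw caval blood, sparing the heart, for serum and platelet-poor plasma serotonin. Weigh and photograph liver and spleen, freeze some tumor, and fix the rest for chromogranin and serotonin staining. Flush hearts and fix in formalin for 24 hours, agreeing valve orientation with histology beforehand.

Keep one spreadsheet row per sample, with prelabeled tubes and blinded IDs. Check that your animal protocol covers everything, and rehearse a necropsy with an experienced colleague.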